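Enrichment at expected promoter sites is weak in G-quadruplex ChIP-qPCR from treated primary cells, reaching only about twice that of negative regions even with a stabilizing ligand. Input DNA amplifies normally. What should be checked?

Check the chromatin and antibody first, since normal input only shows that the PCR works. Run a proven cell line, such as K562, alongside, using established positive sites such as RPA3 and MAZ, and aim for at least fivefold enrichment.

If both samples fail, try fresh BG4 and beads. If only the primary cells fail, check for 100 to 500 bp fragments, limit fixation to 1% formaldehyde for 10 minutes, and increase the chromatin.

Compare percent input with a no-BG4 control. High background calls for better blocking, RNase A treatment and more stringent washes.

Finally, confirm that your promoters are open in these cells, and include vehicle, because ligands can compete with BG4. If material is limiting, switch to CUT&Tag.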